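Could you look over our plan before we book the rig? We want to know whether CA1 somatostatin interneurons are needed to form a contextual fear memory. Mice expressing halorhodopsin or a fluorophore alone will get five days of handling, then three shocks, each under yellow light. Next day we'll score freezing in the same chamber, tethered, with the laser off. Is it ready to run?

Your mice will learn with a circuit in one state and be tested with it in another. A condition imposed during learning can become something that retrieval requires, so removing it may hide what was learned.

Here, silencing releases some principal cells from inhibition, which probably favors their recruitment into the memory. The chamber alone may then fail to reactivate them. You would overstate the loss, and might report that a stored memory never formed.

Fear acquired during somatostatin silencing can emerge when those cells are silenced again, so low laser-off freezing won't establish failed formation. Labs' results are mixed, and you should check this in your own mice.

Keep your test, but precede it, about 24 hours after training, with shock-free sessions in both the training chamber and a distinctly novel one, counterbalancing their order. Record two minutes off, three on and two off, using the training fibers, wavelength and power. Subtract freezing in the first off period from freezing under light, and compare that change with the fluorophore controls. Also confirm that light causes no freezing before conditioning, and add opsin mice shocked without light. If natural recall is poor but freezing rises reversibly in either chamber, only after pairing, report a memory that formed but is poorly retrieved.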